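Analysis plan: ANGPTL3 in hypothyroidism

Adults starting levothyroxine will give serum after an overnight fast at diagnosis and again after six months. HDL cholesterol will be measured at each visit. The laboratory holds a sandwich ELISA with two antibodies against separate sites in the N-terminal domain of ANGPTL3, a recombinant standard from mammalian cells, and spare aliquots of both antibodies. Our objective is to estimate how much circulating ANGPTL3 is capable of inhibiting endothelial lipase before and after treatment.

Most serum ANGPTL3 appears to be full-length monomer, whereas endothelial lipase inhibition requires the trimer that predominates in recombinant standards. Our existing ELISA counts both, despite targeting the inhibitory domain, and will probably overstate trimers more than twofold.

The primary measurement will therefore use a single N-terminal monoclonal, biotinylated for capture and separately labelled for detection. Only oligomers can bind both reagents. We will confirm the calibrator's trimer content by blue native PAGE and divide ng/mL by 190 to obtain nM.

Before testing participants, we will fractionate pooled serum on Superdex 200, unspiked and with separate wild-type and trimerisation-defective L124A spikes. Acceptance requires one early peak that rises with wild type and barely changes with L124A, although the mutant must raise the later total peak. Immunoprecipitation with blue native PAGE will confirm monomer identity. Purified ANGPTL3/8 will establish any cross-reactivity correction.

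The primary outcome is the within-person change in trimer concentration, which we will relate to HDL change. Because evidence on monomer predominance is limited to small healthy samples and pooled serum, we will also report total ANGPTL3, the trimer-to-total ratio and ANGPTL3/8 at each visit.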